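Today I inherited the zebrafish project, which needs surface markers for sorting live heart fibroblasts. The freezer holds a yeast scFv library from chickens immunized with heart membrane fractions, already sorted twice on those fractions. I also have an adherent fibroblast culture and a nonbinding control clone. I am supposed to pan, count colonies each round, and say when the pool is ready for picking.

Each colony will come from a yeast that held on to something in the well, and fibroblasts surround themselves with extracellular matrix. The heart fractions probably contained matrix too, so matrix binders could outnumber the clones I want. Both kinds would beat my control. A final pass over collagen would leave most matrix specificities untouched.

I need these fibroblasts' own matrix from round one onward. I'll grow them to 90% confluence, give them 4–6 days with a tolerated dose of 500 kDa dextran sulfate, and strip them briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide. After rinsing thoroughly, I'll check that matrix remains.

Each round, the yeast get two hours on blocked matrix at 4°C, and the unbound ones go straight onto live cells. I'll count both bound fractions, divide each by its own input, and expand only those from cells. I'll pick when cell recovery far exceeds both matrix and control recovery.

I know of no validation in fish cultures, so I'll retest every pick on both substrates.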